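An enzyme that regains its metals and full activity is naturally taken to be restored. Yet supplying copper and zinc to SOD1 can oxidize its free cysteines. This may explain why such preparations fail to aggregate, an effect readily attributed to the bound metals alone.

Similarly, deprotecting a very electron-rich aryl bromide with hydrochloric acid can remove its bromine or substitute chlorine, probably because acid reverses bromination. In each case, confirming the intended change says little about what else the conditions have touched.

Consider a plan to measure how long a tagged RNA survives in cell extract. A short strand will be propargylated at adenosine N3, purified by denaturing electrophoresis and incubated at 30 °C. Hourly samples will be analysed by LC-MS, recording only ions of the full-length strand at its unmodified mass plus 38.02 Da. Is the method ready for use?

The method follows a single molecular form through steps assumed to preserve it. Any side reaction moves material out of view. The alkylated base is the counterpart of the cysteine or bromine, and purification supplies the conditions. Signal will be missing from the outset, which could be read as immediate degradation.

The detection window must therefore move. Although crude product carries +38.02 Da, gel-purified product carries +28.03 Da. The likely pathway is ring opening to a formamide (+56.03) followed by deformylation, which appears complete for propargyl but is partial for methyl and allyl. The aminoimidazole formed remains clickable, though inconspicuous at 260 nm. Before the time course, record full spectra of unmodified, crude and purified RNA, confirm the 10 Da drop, and verify the tag by a biotin azide gel shift. Then monitor the +28.03 Da strand.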